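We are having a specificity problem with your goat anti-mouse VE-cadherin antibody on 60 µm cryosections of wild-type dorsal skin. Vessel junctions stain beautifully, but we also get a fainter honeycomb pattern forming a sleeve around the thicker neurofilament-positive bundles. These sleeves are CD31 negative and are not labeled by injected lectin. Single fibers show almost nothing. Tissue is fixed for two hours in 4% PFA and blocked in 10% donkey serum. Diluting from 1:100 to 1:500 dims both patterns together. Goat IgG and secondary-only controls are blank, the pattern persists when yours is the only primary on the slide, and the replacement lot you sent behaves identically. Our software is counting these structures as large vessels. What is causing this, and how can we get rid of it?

The sleeves are almost certainly perineurium, which in mouse skin expresses real VE-cadherin, though more weakly than endothelium. Perineurial cells form a sheath of flattened cells joined by junctions, which gives a honeycomb around nerve bundles and largely disappears around single fibers. That also explains the absence of CD31 and lectin. Your controls argue against background or a bad lot, so more blocking or dilution is unlikely to help, and the practical fix is to exclude the sleeves during analysis.

1. Confirm their identity by costaining one section for claudin-1, which should outline the same sleeves. GLUT1 also works, although it labels some vessels and red cells too. Use a rabbit primary with cross-adsorbed donkey secondaries.

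2. Segment vessels on CD31, then measure VE-cadherin only inside that mask, expanded by about 1 µm. Work in three dimensions, because projecting a 60 µm stack merges nerves with the vessels running beside them. Lectin is a good mask if you want only perfused vessels, but it will miss lymphatics and unperfused sprouts.

3. For existing images without CD31, expand the neurofilament signal enough to cover the sheath and flag overlapping objects for review. Automatic deletion would also remove real vessels in and beside nerves, while simply raising the intensity threshold would lose faint ones. Check the result against a few hand-scored fields, and rerun earlier measurements, since vessel diameter and area will have been inflated.

4. If you need to distinguish true expression from cross-reactivity, try an independent antibody, such as rat monoclonal BV13, which may need lighter fixation. The same pattern would support real expression, as would Cdh5 in situ hybridization. Switching antibodies is unlikely to remove the sleeves, since any sufficiently sensitive VE-cadherin antibody should show them.

If you are short of channels, replace neurofilament with CD31 in your routine panel, since the vessel mask removes the need to identify nerves.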